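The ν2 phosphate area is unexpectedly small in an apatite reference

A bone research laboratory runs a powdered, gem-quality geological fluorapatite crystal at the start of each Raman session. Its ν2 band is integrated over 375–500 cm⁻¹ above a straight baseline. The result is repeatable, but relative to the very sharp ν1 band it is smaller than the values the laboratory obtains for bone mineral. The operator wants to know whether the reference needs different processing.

Keep integrating the reference as you do now. Direct integration misleads when a sample contains bone matrix, whose shoulder near 393 cm⁻¹ must be fitted separately and left out of the phosphate sum. A geological crystal contains no collagen, so there is nothing of that kind to exclude. The smaller relative ν2 area is expected for highly crystalline apatite and agrees with the sharp ν1 band. Log the ν1 width with the area ratio, and judge each session against earlier readings of the same powder.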